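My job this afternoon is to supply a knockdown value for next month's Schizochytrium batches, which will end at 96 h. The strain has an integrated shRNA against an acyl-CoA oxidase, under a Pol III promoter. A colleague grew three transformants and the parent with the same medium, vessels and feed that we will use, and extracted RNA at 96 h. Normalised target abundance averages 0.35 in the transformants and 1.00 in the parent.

A knockdown value belongs to the culture age at which it was measured. In Schizochytrium, shRNA repression tends to ebb during a batch even if the promoter's native transcript is constant, possibly because there is no RNA-dependent RNA polymerase to amplify it. Had I been projecting from 24 h to harvest, I would have taken off about 20 points, a tentative allowance based on what adding that enzyme restores.

Here, though, the RNA was extracted at 96 h, and 96 h is the time I'm being asked about. Whatever weakening occurred is already in the measurement. The parent was sampled at the same age, and the growth conditions match next month's. Taking off anything more would count the loss twice.

So the ordinary calculation stands: knockdown = 1 − 0.35/1.00 = 0.65. I'll work it out for each transformant too, so that the team can see the variation between lines. Then I'll send 65% as the expected harvest knockdown, with that spread and the sampling time beside it.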